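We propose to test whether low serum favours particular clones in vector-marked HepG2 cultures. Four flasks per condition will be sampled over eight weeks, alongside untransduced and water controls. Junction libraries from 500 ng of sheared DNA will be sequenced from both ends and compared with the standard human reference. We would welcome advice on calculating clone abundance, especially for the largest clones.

The controls are sensible, but the proposal leaves open how a read qualifies as real. A fixed quality bar consistently excludes valid material that happens to be atypical. Absorbance limits, for example, reject root DNA extracts that would amplify well.

The equivalent here would be the customary 95% whole-read identity in BLAT. A clone's reads share their flanking sequence and can fall below that bar together, probably through local differences from the reference. Even the dominant clone can disappear from every flask, and you could conclude that low serum favours none.

Please specify BWA-MEM without an identity cutoff, an exact match for the first three genomic bases, at least 60 aligned bases, and high mapping quality for reads in repeats. Add unique molecular identifiers to the linker and calculate shares from them, because shear-length estimates run low for large clones despite correction. Before fixing the settings, test them on clones of measured copy number, checking each for missing sites.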